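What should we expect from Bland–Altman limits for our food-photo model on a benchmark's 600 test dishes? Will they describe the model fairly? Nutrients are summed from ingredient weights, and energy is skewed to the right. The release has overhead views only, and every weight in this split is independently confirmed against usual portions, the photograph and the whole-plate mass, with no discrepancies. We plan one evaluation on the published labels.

References added up from recorded parts always give me pause, because one grossly wrong part becomes an apparent failure of prediction. In food benchmarks, a few inflated ingredient weights can make a model look biased low and stretch its limits several-fold.

That requires bad weights to be sitting undetected in the split being scored. Yours have passed the very comparisons that would expose them, including the ingredient-level one that catches a bad entry inside a believable total. The skew is no warning by itself, since some meals really are large.

Expect the limits to reflect your model's performance on dishes like these. Run your single evaluation, take prediction minus reference, and report the mean ± 1.96 standard deviations, keeping the large meals in.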